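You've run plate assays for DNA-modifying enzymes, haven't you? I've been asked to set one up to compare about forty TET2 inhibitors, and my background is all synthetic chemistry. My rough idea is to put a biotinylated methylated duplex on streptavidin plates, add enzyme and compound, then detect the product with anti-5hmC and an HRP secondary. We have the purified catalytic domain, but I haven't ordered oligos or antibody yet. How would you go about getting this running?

I haven't run assays myself, but your format is an established one. Order a roughly 30 bp biotinylated duplex with one CpG methylated on both strands, matching 5hmC and unmodified strands, and an ELISA-validated anti-5hmC antibody.

Get detection working first. Load about 2 pmol per well of mixtures containing 0 to 100% 5hmC duplex, block with BSA, and titrate the primary around 1:1,000, reading with TMB. Put the 5hmC on the biotinylated strand, so you can strip its partner with dilute NaOH to improve antibody access. Keep that partner methylated to match TET2's first product. Some antibodies need single strands, and those that bind duplex may barely see 5hmC when the opposite strand is unmodified. If you want to skip stripping, first test yours on 5hmC paired with C, 5mC and 5hmC strands.

Then try 10 to 500 nM TET2 in 50 mM HEPES pH 7, 50 mM NaCl, 50 µM ammonium iron(II) sulfate, 1 mM ascorbate, 50 µM 2-oxoglutarate and 0.01% Tween-20, for 5 to 60 minutes at 37 °C. Make iron and ascorbate fresh, and stop with EDTA. Stay in the early linear range, because further oxidation of 5hmC loses signal.

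Once DMSO and no-enzyme controls give a Z′ above 0.5, run ten-point threefold dilutions in duplicate at 1% DMSO, preincubating for 15 minutes and starting with 2-oxoglutarate. Include N-oxalylglycine as a reference inhibitor.

Retest hits at higher iron to expose chelators, and confirm the best by LC-MS. If you have easy MALDI access, consider using that throughout, since it shows the oxidation products without an antibody.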